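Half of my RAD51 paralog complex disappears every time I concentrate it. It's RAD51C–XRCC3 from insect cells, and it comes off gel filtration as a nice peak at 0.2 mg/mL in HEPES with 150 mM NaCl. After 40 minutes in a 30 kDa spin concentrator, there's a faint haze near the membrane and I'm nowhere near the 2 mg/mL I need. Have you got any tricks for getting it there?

The haze suggests that your complex is aggregating at the membrane, where the local concentration gets far higher than in the bulk. I'd change both the buffer and the spinning.

1. Bring the pool to 300 mM NaCl, 10% glycerol and 0.5 mM TCEP. Add 0.5 to 1 mM ATP and 2 mM MgCl2 if your experiment allows, since nucleotide often stabilizes RAD51 paralogs. ATP interferes with A280, so measure by Bradford.
2. Rinse the concentrator with buffer, then spin at about 1,500 to 2,000 g at 4 °C in five-minute bursts, mixing gently between them.
3. Use the smallest practical device to limit adsorption. If you still lose protein without haze, switch membrane type (regenerated cellulose is a good first choice) or try 0.01% Tween 20. Check the flow-through once for a leak.

Try a small portion first, measuring the clarified sample each time the volume halves. If the concentration plateaus, stop, because further spinning only makes more aggregate.

The fallback is to bind the complex to a tiny ion exchange or affinity column and step elute it, which concentrates it without a membrane. Loading more onto gel filtration and keeping only the peak fractions also leaves you less concentrating to do.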